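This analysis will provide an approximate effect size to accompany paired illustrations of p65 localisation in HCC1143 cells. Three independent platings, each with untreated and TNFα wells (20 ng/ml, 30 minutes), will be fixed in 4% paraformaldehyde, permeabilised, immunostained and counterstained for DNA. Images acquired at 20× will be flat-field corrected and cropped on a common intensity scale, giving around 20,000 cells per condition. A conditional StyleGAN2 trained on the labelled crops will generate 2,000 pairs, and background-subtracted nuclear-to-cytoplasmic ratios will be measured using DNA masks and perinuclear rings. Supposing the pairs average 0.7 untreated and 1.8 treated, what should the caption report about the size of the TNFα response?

Your processing does a little more than preserve and label p65. Detergent can extract incompletely fixed cytoplasmic protein, and the DNA stain can bleed into the p65 channel, both raising the ratio. However, ordinary fixation in 4% paraformaldehyde before permeabilisation retains p65 well, and an untreated ratio of 0.7 shows that nuclear exclusion survived. Neither effect should produce anything like a rise to 1.8 in identically processed wells.

The generator also alters what you measure, since it can underrepresent unusual cells, particularly if you sample with truncation. To change an approximate effect size, it would have to lose a substantial share of weak responders or misrender nuclear intensity. With 20,000 cells per condition, a common intensity scale and such a conspicuous phenotype, untruncated samples should give means reasonably near the real ones. Running the same masks on the real crops would confirm this and supply the variation between platings, which 2,000 synthetic pairs cannot.

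I would report the response as roughly 2.6-fold and state its source: "In 2,000 model-generated pairs, the mean nuclear-to-cytoplasmic p65 ratio rose from about 0.7 to 1.8 with TNFα (20 ng/ml, 30 minutes). The model was trained on HCC1143 images from three independent platings."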